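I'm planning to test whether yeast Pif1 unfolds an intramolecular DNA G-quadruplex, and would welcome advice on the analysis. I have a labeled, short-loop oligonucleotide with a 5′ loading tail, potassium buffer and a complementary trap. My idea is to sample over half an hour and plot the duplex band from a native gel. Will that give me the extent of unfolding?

It depends on whether your DNA also forms multistranded quadruplexes, which would open to the same duplex. With hepatitis C NS3 and a short-loop model RNA in potassium, substantial duplex appears as the multistranded species declines, but the intramolecular band does not measurably fall. That mismatch isn't established for Pif1 or DNA, so let your own lanes decide.

Run protein-free folded DNA and a duplex marker beside time courses with and without Pif1, starting at zero. Normalize each band to all the DNA in its lane, including slow material. Measure the decrease in the intramolecular fraction against that with trap alone. If duplex reproducibly gains more than this band loses, something else is feeding it.

Why does the RNA band persist with NS3? Probably its short-loop fold is too stable for that enzyme, though it could refold before capture or be replenished from the multistranded pool. Your analysis is the same whichever explanation holds.

If multistranded DNA stays negligible throughout, use duplex/(duplex + intramolecular). Otherwise, quote only as much unfolding as the intramolecular band loses.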